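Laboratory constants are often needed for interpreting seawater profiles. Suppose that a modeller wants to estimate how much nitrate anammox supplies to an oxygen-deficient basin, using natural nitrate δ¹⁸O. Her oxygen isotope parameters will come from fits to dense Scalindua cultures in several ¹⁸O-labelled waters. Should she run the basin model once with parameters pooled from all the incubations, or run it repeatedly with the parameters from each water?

She should run it for each water. In these cultures, the fitted nitrite oxidation effect becomes roughly 8‰ more negative as water δ¹⁸O rises by about 120‰, and the reduction effect roughly 5‰ more positive. The drift passes into the nitrate term,

E = ⅔ × oxidation effect + ⅓ × water-incorporation effect,

and thus into any budget that uses it. A pooled value would depend partly on which labels the experimenter chose.

The inputs should come from about four graded waters, with every bottle fitted separately using an exchange term. She calculates E for each and plots it against water δ¹⁸O, which exposes the drift but does not correct it. Pooling is justified only for precise, agreeing estimates that do more than repeat their priors.

Whether the same drift occurs at ocean cell densities needs its own check. If one working value is required, the near-natural-water estimate is the first to try, although it may be biased too. She should report the range of calculated nitrate supply and keep the conclusions that hold throughout it.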